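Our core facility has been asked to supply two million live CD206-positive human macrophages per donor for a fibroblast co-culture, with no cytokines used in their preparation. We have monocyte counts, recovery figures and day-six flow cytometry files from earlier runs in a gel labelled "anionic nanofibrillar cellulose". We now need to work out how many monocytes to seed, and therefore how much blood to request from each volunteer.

Each day-six count arises from three quantities: the monocytes seeded, N, the fraction recovered alive, r, and the fraction of those expressing CD206, p. The yield is Nrp, so the requirement is N = 2,000,000/(rp), before sorting losses.

Your old files make p look fixed, but it depends heavily on which group charges the cellulose. A gel sold as anionic is usually carboxylated. At comparable stiffness, phosphate roughly doubles p relative to carboxylate, while sulfate lowers it. If recovery is unchanged, switching to phosphate therefore roughly halves the blood required.

Start with autoclaved phosphorylated fibrils at 0.5%. Add one volume of 10× PBS to 19 of gel, then one of concentrated cells to 20 of that blend. The solids remain at 0.5% × 19/20 × 20/21, or about 0.45%. Overlay medium, feed on day three and harvest on day six.

This advantage rests on limited donors and one material, so measure r and p in a pilot before booking volunteers. Count live cells directly, because ATP can fall in gel without extra death.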